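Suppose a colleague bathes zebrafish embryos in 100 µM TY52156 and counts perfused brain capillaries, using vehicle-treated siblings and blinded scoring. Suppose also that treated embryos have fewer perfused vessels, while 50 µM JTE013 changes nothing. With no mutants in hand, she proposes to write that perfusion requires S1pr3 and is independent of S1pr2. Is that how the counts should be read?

The counts would support an effect of TY52156, but neither receptor claim. Blinding and vehicle controls cannot show that a mammalian selectivity label holds in a fish.

At her dose, TY52156 reverses the S1pr1 overexpression phenotype and leaves those of S1pr2, S1pr3a and S1pr5a. It also acts like an S1pr1 blocker in embryonic brain capillaries. S1pr1 is thus the first candidate, although the drug's selectivity in those vessels and its effect on S1pr3b are open questions. The negative result is weak too, since there is some evidence that 50 µM JTE013 can fail against S1pr2.

She should repeat the counts in controls and verified knockouts, beginning with s1pr1 and s1pr2, using vehicle and 1, 10, 50 and 100 µM. A drug that copies a knockout without worsening it supports that receptor and should be used at its lowest effective dose. Further defects would suggest incomplete editing or other targets, which she could explore by testing rescue of each overexpressed receptor.

For now, she should write that TY52156 reduces perfusion and remove both subtype conclusions.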